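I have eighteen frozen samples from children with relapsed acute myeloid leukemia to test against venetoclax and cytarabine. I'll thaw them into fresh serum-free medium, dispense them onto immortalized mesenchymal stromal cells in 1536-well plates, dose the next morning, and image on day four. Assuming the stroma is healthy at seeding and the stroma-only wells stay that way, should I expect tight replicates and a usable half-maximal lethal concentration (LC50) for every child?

I expect most to work, but some samples may detach the stroma. In strong cases, holes open within a day and end as dense mixed clumps, with lower stromal counts and scattered replicates. The added sample causes this, by an unknown mechanism, so stroma-only wells will stay intact and give me no warning.

I need to look at the cocultures themselves before dosing and at readout. Where the layer holds, I'll read the results normally. Where it lifts strongly, I won't trust the LC50.

For those samples, I'll rinse separate dishes of stroma at 70% confluence with PBS and incubate them in AIM-V for three days. After collecting and centrifuging the medium, I'll use it directly to suspend freshly thawed cells, then add 5,000 cells in 2 µL to the 4 µL in each well.

This one third conditioned medium should give markedly less detachment, with an occasional strong case remaining. Where both media keep the layer intact, LC50 values should agree about as well as independent repeats. I'll run the reruns alongside fresh medium and report values from layers that hold.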